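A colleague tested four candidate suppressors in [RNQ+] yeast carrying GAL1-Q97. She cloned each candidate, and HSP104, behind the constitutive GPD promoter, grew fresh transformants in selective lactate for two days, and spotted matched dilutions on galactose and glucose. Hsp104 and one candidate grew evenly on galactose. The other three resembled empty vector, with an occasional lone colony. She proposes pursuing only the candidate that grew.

Her reading is sound. Plating straight from lactate can hide a suppressor when it and polyQ are both switched on by galactose, because aggregation can outrun protection. Her candidates are driven by GPD, so they were being expressed well before Q97 appeared, and an overnight galactose preculture is unnecessary. The lone colonies are no more common than with empty vector and can be treated as background. She should score those three candidates as negative in this assay, retransform the fourth, and verify that the rescued cells still make Q97.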